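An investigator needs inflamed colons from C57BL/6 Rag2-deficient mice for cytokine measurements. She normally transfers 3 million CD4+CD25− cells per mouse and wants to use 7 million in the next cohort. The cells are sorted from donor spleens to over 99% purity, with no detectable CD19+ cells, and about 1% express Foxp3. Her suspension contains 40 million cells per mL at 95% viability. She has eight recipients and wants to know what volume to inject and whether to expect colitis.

Colitis develops when transferred T cells expand in a host without lymphocytes and respond to gut microbes without adequate regulation. The expected outcome therefore depends on whether the inoculum can rebuild that regulation.

A higher dose can do so when CD25-depleted whole splenocytes are used. It takes about 6 million conventional CD4 cells, residual CD25−Foxp3+ cells and B cells together, with the B cells allowing converted regulatory T cells to accumulate. This inoculum is sorted CD4 cells without B cells, and Rag2-deficient hosts make none of their own. Purified CD4 cells remain colitogenic at 6–10 million, so the ordinary dose calculation applies.

1. Find the viable concentration. Only living cells engraft, so multiply the total concentration by viability: 40 million × 0.95 = 38 million per mL.
2. Account for purity. At over 99%, the correction is smaller than ordinary counting error, so use 38 million CD4+CD25− cells per mL.
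3. Derive the volume. Dose equals concentration times volume, so each mouse needs 7 ÷ 38 = 0.184 mL, or about 185 µL.
4. Find the total requirement. Eight mice need 56 million viable cells. Allowing 10% extra for syringe losses brings this to about 62 million, or a little over 1.6 mL.
5. Keep the suspension cold, mix it gently before loading each syringe, and inject by the established route.
6. Include a few mice at the familiar 3 million if possible, as with any dose change, preparing extra cells for them. Onset need not shorten in proportion to cell number, and timing varies between facilities.
7. Follow weight, stool and general condition under the usual humane endpoints. Collect colons at the scheduled time, keeping a segment for histology beside the tissue used for cytokines.

She should go ahead with about 185 µL per mouse and expect colitis.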